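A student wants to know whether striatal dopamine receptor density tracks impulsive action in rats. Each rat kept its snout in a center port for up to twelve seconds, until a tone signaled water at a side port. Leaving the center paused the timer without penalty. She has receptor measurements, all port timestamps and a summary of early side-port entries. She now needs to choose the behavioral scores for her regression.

**1. What would most people try first, and why does it fall short?**

They would regress early side-port entries on receptor density. That omits responses a rat begins and then cancels, which cost less effort and are usually several times as common. A real association could go undetected.

**2. Which scores should enter the regression?**

She needs two. Using the timestamps, she should label each pre-tone withdrawal with a quick return and no side visit as a premature initiation, and each pre-tone side entry as a false alarm. Duration cutoffs for sensor flicker and disengagement should be set blind to receptor values. She then divides each count by the rat's trials, excluding correction trials and allowing multiple events per trial. Each rate is calculated separately for short and long holds, using a split chosen beforehand.

**3. How should she test and interpret the association?**

She should model each rate against density, hold length and their interaction, accounting for sex and repeated measures. An association may emerge only at long holds. Initiations are not always more sensitive and may partly reflect hyperactivity, so she should report both outcomes and measure activity independently.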